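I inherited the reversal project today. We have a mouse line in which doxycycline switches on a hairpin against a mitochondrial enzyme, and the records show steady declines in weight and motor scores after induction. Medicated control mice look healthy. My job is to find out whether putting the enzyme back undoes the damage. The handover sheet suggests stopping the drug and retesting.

Stopping would change two things, though. The hairpin shuts off, and an inhibitor of mitochondrial translation disappears. If only deficient mice feel that inhibitor, neither healthy controls nor a genotype × withdrawal test can tell me why they recovered.

I'll hold doxycycline steady and randomize impaired mice to a hairpin-resistant transgene or empty vector, first finding a dose that gives roughly normal expression and spares the heart. Withdrawal becomes a side comparison.

Labs differ on whether this sensitivity occurs, so I should check by dosing mice that lack the enzyme for another reason.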